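Bead tracking is meant to measure how fast a population of rotary enzymes spins. Accepting only beads that draw clean rings rejects many true rotors and can bias the speed downward. More generally, when selection rests on a convenient trait that only some members have, the survivors misrepresent the population.

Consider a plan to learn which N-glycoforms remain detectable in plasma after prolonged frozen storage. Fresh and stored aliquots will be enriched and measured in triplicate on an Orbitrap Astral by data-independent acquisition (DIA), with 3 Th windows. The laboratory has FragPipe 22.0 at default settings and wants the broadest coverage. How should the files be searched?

The customary spectral library would select molecules on an incidental trait, hiding all those without it. A record in the UniMod database takes the place of the clean ring. Unrecorded glycans would be invisible in both aliquots, so their disappearance during storage would pass unnoticed.

The default glyco-N-DIA workflow exports only glycans bearing UniMod identifiers, which sacrifices some 45% of identifications. Enlarging the glycan list or adding runs leaves that restriction intact.

The alternatives are not equally good. Direct searching in Byonic goes deepest, DIA-Umpire with MSFragger reaches about a quarter of that depth, and MSFragger treating the files as data-dependent nearly fails. Use Byonic, calculating precursor mass and charge from MS1, with two precursors per scan and tolerances of 10 ppm for precursors and 20 ppm for fragments. Filter each run to a 1% false discovery rate, and compare only repeatedly detected glycoforms.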